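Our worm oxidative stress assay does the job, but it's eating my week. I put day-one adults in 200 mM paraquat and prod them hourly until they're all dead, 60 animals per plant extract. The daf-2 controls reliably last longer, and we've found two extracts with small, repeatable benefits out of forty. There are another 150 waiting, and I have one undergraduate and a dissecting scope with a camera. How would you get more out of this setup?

I'd replace the hourly prodding with short videos at one fixed time, and save full survival curves for hits. Use your existing curves to choose the hour when about 30% of vehicle controls are alive, which leaves room to see protection.

Put about 15 worms per well in flat-bottomed 96-well plates, with four wells per extract, keeping your current pretreatment and paraquat dose. Fill the outer wells with buffer, and the inner 60 will hold twelve extracts plus vehicle, daf-2 and one of your hits. That covers all 150 in thirteen plates.

Tap the plate, film each well for ten seconds, and have your undergraduate count moving worms blind, or use frame differencing in Fiji. Stagger paraquat addition to match the filming order. Worms stop swimming before they die, so first run a pilot at several times to check that your two hits still stand out. If they don't, try 50 to 100 mM for longer, since a harsh dose can swamp modest benefits.

Screen twice on separate days, normalise to each plate's vehicle wells, and take the best ten or so into your manual assay. Check those for smaller or developmentally delayed worms, since an extract that merely reduces feeding can also raise stress resistance.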